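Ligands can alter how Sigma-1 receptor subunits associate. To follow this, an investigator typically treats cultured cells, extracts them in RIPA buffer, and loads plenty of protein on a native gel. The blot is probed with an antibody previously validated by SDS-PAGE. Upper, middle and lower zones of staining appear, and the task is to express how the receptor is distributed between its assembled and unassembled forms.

The telling detail is that the antibody was validated only against denatured protein. Under native conditions it encounters different binding surfaces, and abundant RIPA lysate can produce a strong upper zone even without any receptor. Treat that zone as probably non-specific. If it matches the specific signal in strength, including it turns a true oligomer share of 10% into 55%.

Identity is settled chiefly by a knockout lane beside the wild type on the native gel, since only zones lost from that lane qualify for measurement. Reducing the load from 60 to about 25 µg should weaken the upper zone, but this is merely supporting evidence. Treating living cells with 2 µM BD-1047 for three hours should transfer lower signal to the middle.

When the controls agree, the oligomer share in each lane is middle/(middle + lower), and the remainder is protomer, possibly with dimers. These shares apply to the extract alone. The pattern has been little tested across systems, and milder detergents may preserve real large assemblies, so new conditions require a new knockout comparison.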